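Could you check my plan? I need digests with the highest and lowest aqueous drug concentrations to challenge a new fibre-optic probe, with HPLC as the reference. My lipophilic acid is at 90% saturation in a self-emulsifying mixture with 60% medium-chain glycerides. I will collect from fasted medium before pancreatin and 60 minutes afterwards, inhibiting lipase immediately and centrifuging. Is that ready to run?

Digestion continuing in the tubes is the usual concern, but your inhibitor covers that.

My concern is that you treat the last moment as the most extreme, which fails when a process partly undoes itself. Microbiologists meet this when counting Anaplasma by its compartments inside cells: by the next day many have emptied, and the count is too low.

Your equivalent is drug coming back into the supernatant. The "low" digest could be middling, leaving the probe untested at the bottom of the range.

Keep the sample taken just before enzyme, since fine droplets count as aqueous and give a high value. Move the other to about 5 minutes after enzyme, when these formulations can temporarily lose much of their drug to dense oil and precipitate. Avoid the oil just above the pellet, and confirm by HPLC that the second sample is well below the first.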